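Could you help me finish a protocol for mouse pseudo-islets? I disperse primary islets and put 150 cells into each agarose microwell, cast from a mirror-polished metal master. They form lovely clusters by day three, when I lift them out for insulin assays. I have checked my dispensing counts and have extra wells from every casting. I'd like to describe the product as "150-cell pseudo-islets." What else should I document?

Document how many cells actually join, because 150 is the most you can assume. Releasing even a polished master can damage agarose, and the nonstick gel then catches cells in its crevices. Losses could run from a tenth to half, largely persisting through day three, although support for those figures is sparse and islet cells may differ.

Load several extra wells per casting with fluorescently labeled cells. At your chosen start, collect top-to-bottom image stacks and deduct every cell outside the cluster from your dispensing count. Keep "150-cell" only if essentially none are left out.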